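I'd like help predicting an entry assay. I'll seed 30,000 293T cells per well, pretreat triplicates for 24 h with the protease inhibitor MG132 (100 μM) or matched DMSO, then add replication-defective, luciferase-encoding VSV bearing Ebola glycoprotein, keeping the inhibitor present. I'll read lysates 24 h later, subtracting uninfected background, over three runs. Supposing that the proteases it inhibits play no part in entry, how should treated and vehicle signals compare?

Luciferase output requires both entry and a living cell able to support VSV gene expression, so each addition must be considered for its effects on both.

DMSO, roughly 0.1–1% depending on the stock, is matched and should contribute little difference. MG132 also inhibits the cathepsins that prime Ebola glycoprotein, but the stated supposition sets that route aside.

Its effect on the cells remains. MG132 blocks the proteasome at low micromolar concentrations, and here 100 μM is present for 48 hours. Damaged proteins accumulate, translation is suppressed, division stops and apoptosis follows. Loosely adherent 293T cells will round up and be lost during medium removal, while vehicle cells keep multiplying. Much of this damage precedes particle addition. Slower luciferase degradation could not plausibly compensate, and subtracting uninfected background corrects none of it.

The treated signal should therefore fall far below vehicle, roughly tenfold or more and possibly to background, even if the proteases play no part in entry. This would mimic an entry block. A useful test needs a short exposure, such as a one-hour pretreatment with washout after a few hours of entry, at a dose shown to preserve viability, with VSV-G particles alongside to reveal general loss of reporter expression.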